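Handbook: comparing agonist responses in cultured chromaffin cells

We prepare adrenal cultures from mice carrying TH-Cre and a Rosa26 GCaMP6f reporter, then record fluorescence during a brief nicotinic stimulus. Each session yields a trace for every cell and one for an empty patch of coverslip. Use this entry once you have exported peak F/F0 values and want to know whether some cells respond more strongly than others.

1. Plot peak F/F0 against background-subtracted baseline at identical settings. TH-Cre can label unevenly, even with Rosa26, and barely fluorescent cells can give roughly sevenfold smaller ratios.
2. Compare time to peak and half-width, because dimness with normal kinetics suggests weak expression.
3. Immunostain for GFP to check expression independently. Autofluorescence remaining in F0 plausibly shrinks these ratios, though that explanation is untested.
4. Report dim and bright cells separately, since their amplitude difference does not establish different calcium entry.
5. Consider Sox10-Cre for future cultures, because it labels more uniformly.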